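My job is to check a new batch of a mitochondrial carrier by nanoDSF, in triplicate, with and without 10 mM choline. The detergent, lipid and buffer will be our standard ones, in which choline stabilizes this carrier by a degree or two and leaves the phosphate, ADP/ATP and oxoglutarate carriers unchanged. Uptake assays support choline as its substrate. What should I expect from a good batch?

I'll be reading a small shift on one protein as binding, which can mislead when a compound stabilizes proteins whatever they carry. Glycine and alanine can do that to these carriers, adding about 0.5–1°C at 10 mM by an unknown mechanism, and replicates don't expose it.

For that to fool me, my compound would have to stabilize carriers with unrelated substrates too. Under these very conditions choline doesn't, and there is independent evidence that this carrier transports it. Its specificity is already established.

So I expect the usual rise of a degree or two. I'll run the triplicates on the new batch alone, subtract its buffer-only melting temperature, and pass it as competent to bind if the shift agrees with the usual value within error.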